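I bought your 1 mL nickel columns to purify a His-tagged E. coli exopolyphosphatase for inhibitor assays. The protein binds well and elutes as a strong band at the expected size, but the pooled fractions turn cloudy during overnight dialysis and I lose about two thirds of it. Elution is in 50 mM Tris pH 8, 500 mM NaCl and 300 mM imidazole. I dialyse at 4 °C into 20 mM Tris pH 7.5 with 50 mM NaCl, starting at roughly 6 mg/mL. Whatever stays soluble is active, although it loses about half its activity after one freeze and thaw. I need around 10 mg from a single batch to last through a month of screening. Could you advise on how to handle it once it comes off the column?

The likeliest cause is the drop from 500 to 50 mM NaCl while the protein is concentrated. Keep the salt high by exchanging into 20 mM Tris or HEPES pH 8, 300 to 500 mM NaCl, 10% glycerol and 0.5 mM TCEP. Dilute the pool to 1 to 2 mg/mL and use a desalting column promptly after elution, which avoids the overnight wait.

Leached nickel can also aggregate His-tagged proteins as imidazole is removed. Adding 1 mM EDTA to the collected fractions before desalting deals with this, but remember to supply magnesium in the assay.

Before committing the batch, hold small samples overnight in 50, 150, 300 and 500 mM NaCl, with and without EDTA, then spin and measure soluble protein and activity. If all turn cloudy, try 50 mM each of arginine and glutamate, or cleave the tag if your construct allows.

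For storage, raise the glycerol to 20%, snap freeze single-use aliquots in liquid nitrogen and keep them at minus 80 °C. Test one thawed aliquot first. If activity still falls, use 50% glycerol at minus 20 °C, where it stays liquid.

Aim for about 15 mg eluted to cover losses. Dilution into the assay should make the extra salt negligible, and including 0.01% Triton X-100 there will limit enzyme loss to plastic.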